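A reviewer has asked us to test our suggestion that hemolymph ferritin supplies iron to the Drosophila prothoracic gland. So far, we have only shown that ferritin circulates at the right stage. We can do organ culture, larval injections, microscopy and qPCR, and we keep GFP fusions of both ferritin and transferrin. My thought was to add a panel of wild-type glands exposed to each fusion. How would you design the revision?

I would make the new figure show whether ferritin can restore an iron-starved gland. Your proposed panel could be blank even if you are right. The number of tags on a carrier, divided by its iron load, is about one for transferrin but nearer a thousandth for ferritin, whose cage stores thousands of atoms. The fusion might also bind its receptor poorly, although neither cause of failure has been confirmed.

The decisive choice is the recipient. Deplete AGBE specifically in the gland, so that it is short of usable iron while its trafficking still works. It will accumulate heme precursors that shine red under ultraviolet light, and it will raise Alas expression. Incoming iron reverses both changes, a response that wild-type tissue cannot give.

Rear one donor group with extra iron and another with a chelator, and collect their hemolymph. Incubate brain-ring gland complexes with it in Schneider's medium, initially for 24–48 hours. Let medium-only wells and positive-control wells containing fat body guide the timing, and finish before morphology shifts around day four. Require both redness and Alas to decline, relying on qPCR for modest changes.

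Next, deal with rival sources. Offer ferric ammonium citrate alone, and offer hemolymph from transferrin-1 RNAi donors after verifying that their fat bodies cannot rescue. Also treat Evi5-deficient glands, which traffic poorly and should not recover in the dish. You can argue for ferritin when donors must be iron-fed, transferrin is dispensable, and free iron is no substitute.

Finish with injections into iron-starved second instars. Compare loaded horse spleen ferritin with its heat-denatured form, iron-free ferritin, free iron and buffer. Denatured protein and free iron may ease developmental delay slightly, but intact loaded cages should do best.

Tell the reviewer that this support is indirect. Other carriers and effects through other organs remain possible, and neither endocytosis nor uptake by healthy glands is established.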